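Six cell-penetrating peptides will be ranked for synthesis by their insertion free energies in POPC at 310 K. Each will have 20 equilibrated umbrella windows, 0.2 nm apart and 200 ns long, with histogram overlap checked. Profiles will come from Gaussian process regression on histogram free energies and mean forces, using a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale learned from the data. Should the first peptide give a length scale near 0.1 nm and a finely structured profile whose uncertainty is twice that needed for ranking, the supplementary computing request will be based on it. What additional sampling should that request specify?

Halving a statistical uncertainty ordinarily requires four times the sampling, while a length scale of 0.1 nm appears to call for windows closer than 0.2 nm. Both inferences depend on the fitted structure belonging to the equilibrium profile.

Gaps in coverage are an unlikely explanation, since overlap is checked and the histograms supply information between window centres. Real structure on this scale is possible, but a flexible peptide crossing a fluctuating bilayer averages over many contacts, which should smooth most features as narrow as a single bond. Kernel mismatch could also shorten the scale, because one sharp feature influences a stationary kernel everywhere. Once shortened, that scale would let the curve follow small errors anywhere along the coordinate. So what is this model allowed to treat as error? Only the block-averaged variances. Even if those are measured perfectly, they omit the kernel's imperfect description of the profile, numerical error and correlations between histograms and forces. The fit has to absorb all of that by bending, and a collapsed length scale also leaves it poorly constrained between observations. Both the ripples and the doubled uncertainty could therefore come from the analysis. More sampling would tighten the stated variances and leave the mismatch in place.

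Testing this requires no new trajectories. Give the histogram free energies one unknown noise variance and the mean forces another, allow both to exceed the block estimates, and infer them jointly with amplitude and length scale. Average the profiles over the sampled parameters so that their uncertainty is carried through, and check against WHAM where sampling is good.

No sampling should be requested until that refit is done. If it meets the ranking tolerance, no supplement is needed, and otherwise its uncertainty should set the budget.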